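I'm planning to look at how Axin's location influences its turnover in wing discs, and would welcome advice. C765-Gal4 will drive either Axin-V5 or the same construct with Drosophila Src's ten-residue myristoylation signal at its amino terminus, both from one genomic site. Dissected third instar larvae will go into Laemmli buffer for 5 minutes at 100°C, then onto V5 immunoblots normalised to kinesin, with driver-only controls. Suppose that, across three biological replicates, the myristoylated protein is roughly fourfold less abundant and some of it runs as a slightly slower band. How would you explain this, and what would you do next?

I'll follow Axin from synthesis to band. The shared site and driver should give matching transcription in the same tissues. A new amino terminus could alter translation, but fourfold seems unlikely if the initiation context is retained. The added peptide could also affect stability independently of location, which deserves a control, although a natural Src signal should be efficiently myristoylated and send Axin to membranes.

Could membrane-bound protein then be left behind? I would need to lose three quarters of it selectively. Direct boiling in Laemmli involves no mild extraction with a discarded membrane pellet, and SDS readily dissolves lipid-anchored proteins. Heat aggregation mainly troubles multipass membrane proteins, and one myristate should barely affect transfer or V5 detection.

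On the gel, I would sum both bands. The tag adds only about a kilodalton to every molecule, so it poorly explains a slower subpopulation. Phosphorylation fits better, since Axin is a substrate of GSK3 and CK1, which also act at the membrane.

My reading is that membrane targeting promotes Axin degradation and phosphorylation, though neither the rate nor a causal link between them has been measured. Next I would treat immunoprecipitated Axin with lambda phosphatase, with and without inhibitors, expecting the upper band to collapse. I would confirm localisation by V5 staining, include a non-myristoylatable G2A version, and compare decay in a cycloheximide chase of isolated discs. Rescue by proteasome inhibition or Tankyrase loss would then point to the degradation route.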